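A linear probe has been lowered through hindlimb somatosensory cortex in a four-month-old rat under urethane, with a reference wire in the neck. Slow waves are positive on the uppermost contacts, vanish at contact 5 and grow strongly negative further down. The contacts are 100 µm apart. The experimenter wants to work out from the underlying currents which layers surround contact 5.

Synaptic current entering cells makes the surrounding tissue negative, while its return elsewhere makes tissue positive. Voltage crosses zero where these contributions cancel, so the dominant sinks set the reversal depth.

In two-week-old rats, layer thickness is nearly adult but middle-layer currents are immature. A layer VI generator dominates, placing the crossing at 750–900 µm and invalidating adult landmarks.

This rat is four months old, so strong sinks span layers III–V and the usual reading follows. Assign contact 5 to layers II–III, about 400 µm deep, and expect the largest negativity in layer V.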